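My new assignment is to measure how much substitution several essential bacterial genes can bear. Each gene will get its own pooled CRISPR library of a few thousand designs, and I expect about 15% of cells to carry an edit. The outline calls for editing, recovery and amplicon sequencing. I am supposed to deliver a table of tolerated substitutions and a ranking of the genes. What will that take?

The sampling time is my biggest decision. An edit can be detectable at recovery and then vanish as the pool grows, so early tolerance figures exceed late ones. The gap varies among libraries and could reorder my genes. I will therefore carry every library about 15 generations further. That is roughly where dropout flattens for fabZ, lpxC and murA in E. coli SX43 in rich medium, so I need to check the timing in my system.

First I will make independent libraries to see that they agree, sequence them at recovery, and gauge coverage from the synonymous designs. An overnight expansion gives me generation zero. From there I will run three cultures per library, never above OD600 0.5, moving at least 4 × 10^7 cells per transfer to avoid bottlenecks. I will add up log2(final OD/starting OD) and collect at 5, 10 and 15 generations.

I will accept a read only if it is chromosomal and carries the substitution together with its silent edits. For a fair ranking, I will subsample to equal reads per variant. Plotting the share of edits below ten reads over generations will show whether losses are settling. Should known lethal edits keep falling, I will try passaging longer. Widespread loss of synonymous edits would send me to check depth and bottlenecks.

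For variants starting with five or more reads, I will fit log frequency against generations, weighted by inverse Poisson variance, and subtract the modal slope. Survivors two or more standard deviations below zero get flagged as impaired or still disappearing. I will rebuild any unexpected catalytic-site survivor before calling it functional.

I cannot claim that late calls are more accurate, and viable slow growers may be among my losses, so I won't label absences lethal. My table will give edits with mean reads above zero over edits designed at the common endpoint, plus the fall since recovery.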